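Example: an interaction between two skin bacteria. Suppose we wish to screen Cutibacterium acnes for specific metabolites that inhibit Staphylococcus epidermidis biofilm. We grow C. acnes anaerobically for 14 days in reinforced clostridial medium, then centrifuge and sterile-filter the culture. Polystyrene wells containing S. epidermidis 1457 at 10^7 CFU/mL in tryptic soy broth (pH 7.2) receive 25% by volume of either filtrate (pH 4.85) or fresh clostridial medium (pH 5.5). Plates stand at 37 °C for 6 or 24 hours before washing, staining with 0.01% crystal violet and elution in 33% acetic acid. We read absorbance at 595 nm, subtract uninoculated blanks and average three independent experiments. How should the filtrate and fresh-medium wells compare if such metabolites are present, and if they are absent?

If this screen gave a false hit with clean blanks and healthy control biofilms, the first step I would revisit is the mixing, because the two additions differ in pH and nobody measures the final wells. However, each is diluted with three volumes of broth buffered by phosphate and peptides. As a rough estimate, the control wells would start around pH 6.7–7.0 and the filtrate wells around 6.2–6.6. For acidity alone to abolish much of the biofilm, I would expect the wells to need a pH nearer 5 or below. S. epidermidis lives on acidic skin, grows well in the sixes and acidifies this broth itself as it ferments glucose. The starting gap is therefore unlikely to produce a large effect.

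The other thing those controls cannot see is what C. acnes has consumed. Both groups still receive 75% fresh tryptic soy broth, including its glucose, and 1457 is a strong biofilm former in that broth. Losing some nutrients from the remaining quarter might shift staining modestly, but should not starve the cells.

The filtrate will also contribute propionate and acetate, roughly at millimolar to low tens of millimolar levels. Any action these have beyond lowering pH is a real metabolite effect, so they belong among your candidates. A turbidity reading before washing will help distinguish slower growth from selective loss of biofilm.

If inhibitory metabolites are present at active concentrations, expect clearly lower blank-corrected absorbance in the filtrate wells, probably visible at 6 hours and persisting at 24 if the inhibition is sustained. If they are absent, expect substantial and broadly similar staining in both groups. The comparison is a reasonable first screen. Measuring the mixed pH, and following a hit with fresh medium adjusted with hydrochloric acid to give the same final value, would confirm it, but I would expect a strong reduction to survive that check.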